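When several users depend on something scarce, increasing one can starve another. On a rapid test strip that captures and detects with the same antibody, extra detector can weaken the line. It reaches the target first and probably covers the sites needed for capture.

A fungus grown densely on agar similarly shows little pigment in response to a distant bacterium, whereas sparse growth colours clearly. Possibly the crowded cells each receive too little inducer. In both, demand rises against an unchanged supply.

**Worked case**

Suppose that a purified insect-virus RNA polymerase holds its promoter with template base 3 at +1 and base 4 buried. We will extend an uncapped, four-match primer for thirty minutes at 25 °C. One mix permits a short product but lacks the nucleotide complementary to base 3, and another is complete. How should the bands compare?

Completing the mix raises demand for a single site, endangering its weakest user. The added nucleotide resembles the detector, and the primer resembles the excluded capture antibody. Suspect a vanished band, easily misread as defective elongation. Tilapia lake virus polymerase behaves this way with a primer pairing beyond +1, probably through competition and without detectable unprimed RNA. This enzyme needs checking.

Detector and fungus can be thinned out, but full-length synthesis needs the rival nucleotide. Fit the primer to the template's position instead of maximising pairing, which here means starting with three matches. Test both overlaps in the partial mix, after adding that nucleotide, and with all four. Keep the one whose product lengthens.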